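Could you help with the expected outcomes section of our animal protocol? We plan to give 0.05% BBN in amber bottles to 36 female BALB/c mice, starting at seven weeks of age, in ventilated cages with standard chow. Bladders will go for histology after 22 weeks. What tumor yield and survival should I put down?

Be careful about which animals your forecast comes from. A model's familiar course belongs to the strain and sex in which it was worked out. In another host, the same exposure may strike elsewhere and sooner, and a necropsy confined to the customary organ cannot reveal the difference.

The usual picture for females on BBN, with late bladder tumors and few early deaths, fits C57BL/6. Applied to your mice, it would overstate survival and lead you to file probable cancer deaths under nonspecific toxicity.

Write that about 85–90% of evaluable mice are expected to have urothelial carcinoma of the renal pelvis or ureter by weeks 17–20, and only 15–20% to have bladder cancer. Allow for substantial weight loss and for perhaps a third dying early. Name invasive upper tract cancer as the most likely cause, subject to necropsy. This susceptibility is unexplained and the figures come from limited evidence, so include a pilot with your supplier's mice. Specify the chow as well, since diet can change which site is affected.

Bring the endpoint forward to about week 17, and monitor weight, hunching and hematuria from the first month. Section both renal pelves, both entire ureters and the bladder from all animals, including those found dead. Attribute a decline to this cancer when histology shows invasion and drinking has stayed normal, and otherwise investigate further.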